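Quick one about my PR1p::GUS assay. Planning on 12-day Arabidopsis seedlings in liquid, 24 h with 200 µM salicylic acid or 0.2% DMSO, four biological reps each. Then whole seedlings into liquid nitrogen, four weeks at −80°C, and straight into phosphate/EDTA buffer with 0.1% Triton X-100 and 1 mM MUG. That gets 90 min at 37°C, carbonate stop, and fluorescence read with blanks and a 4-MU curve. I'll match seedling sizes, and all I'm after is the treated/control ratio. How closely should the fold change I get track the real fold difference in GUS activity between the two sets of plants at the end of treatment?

The standard MUG assay was developed on extracts, and it relies on the enzyme staying active and meeting excess substrate. Whole frozen seedlings need to meet both conditions.

Loss of activity during storage is one possibility. GUS is a robust enzyme, however, and tissue is routinely snap-frozen and held at −80°C before assay. Four weeks and one thaw should cost little. Even a 20% loss would cancel from the ratio unless it differed between groups, and salicylic acid pretreatment gives no good reason for that.

Substrate access is the other consideration. Freezing does change permeability, but helpfully: it ruptures membranes, and Triton further opens these thin, liquid-grown tissues. Any enzyme that leaks out remains active in the assay buffer. With matched sizes and identical handling, the remaining diffusion barrier should be similar in both groups.

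The measured fold change should therefore track the real difference at harvest closely, roughly within ordinary replicate scatter, and the plan can stand. This assumes that induced samples remain within the linear range of the assay and that controls read clearly above the blanks.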